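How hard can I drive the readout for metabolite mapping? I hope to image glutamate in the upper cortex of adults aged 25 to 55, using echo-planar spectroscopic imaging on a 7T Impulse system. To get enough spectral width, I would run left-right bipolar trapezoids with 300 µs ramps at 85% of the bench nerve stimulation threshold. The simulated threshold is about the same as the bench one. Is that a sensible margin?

No, expect most people to feel that in the nose or forehead. The Impulse's left-right threshold in the scanner is only about 60% of the bench value at your rise time. Bench figures are a rough guide only for y and z.

Get your limit by measuring first sensation in the scanner, in volunteers aged 25 to 55, at the deepest position you'll use, checked on localizer images. If you then lack spectral width, slide the head 2 cm footward. That adds about 40 mT/m and costs some lower-brain resolution, so for upper-cortex mapping, take the trade.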